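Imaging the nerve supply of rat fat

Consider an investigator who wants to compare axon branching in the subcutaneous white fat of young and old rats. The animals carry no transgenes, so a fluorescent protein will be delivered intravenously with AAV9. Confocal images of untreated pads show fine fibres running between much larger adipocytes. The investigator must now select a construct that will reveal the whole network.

Begin with the EF1α promoter. In mouse inguinal fat, systemic AAV9 carrying the nominally pan-neuronal hSyn1 can miss tyrosine hydroxylase-positive and CGRP-positive axons, although most nerves there contain synapsin. Antibody amplification of GFP does not repair the loss. EF1α labels both populations and produces less non-neuronal expression than CAG. Distinguish axons by counterstaining, or restrict expression with Cre where a driver exists. Reports conflict even in mice, and rats may differ, so first stain a few injected pads for both markers and determine what proportion of each population carries the reporter.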